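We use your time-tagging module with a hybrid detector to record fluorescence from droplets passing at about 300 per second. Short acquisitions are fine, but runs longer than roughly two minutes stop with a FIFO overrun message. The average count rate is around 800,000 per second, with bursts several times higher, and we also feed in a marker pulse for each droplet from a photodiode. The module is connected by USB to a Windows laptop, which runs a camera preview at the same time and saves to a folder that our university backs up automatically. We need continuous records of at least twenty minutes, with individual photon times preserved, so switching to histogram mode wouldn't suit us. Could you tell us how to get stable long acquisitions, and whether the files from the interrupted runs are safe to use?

The most likely cause is that the laptop briefly stops reading data, allowing the module's buffer to fill. Your average rate amounts to only about 3 to 6 MB/s, depending on record format, so twenty minutes with individual photon times should be achievable.

Please make these changes, then try a 25-minute run:

- Save to a local SSD folder that is not backed up or synchronised, and copy the files afterwards. Allow 10 GB per run, and ask IT to exclude the folder from live antivirus scanning.
- Close the camera preview, and connect the module directly to its own USB port.
- Use mains power, select the high performance plan, and disable sleep and USB selective suspend.

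If it still stops, check that the marker rate is about 300 per second, because a noisy photodiode edge can trigger repeatedly. Marker hold-off or a comparator should cure that. Also use a sync-referenced mode (often called T3), so that laser pulses aren't each recorded. Failing that, try a desktop PC and send us the log and settings.

The interrupted files are normally valid up to the overrun. Keep the originals, discard the final second and anything after the first data-loss flag, and check that the intensity trace and marker spacing show no gaps.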